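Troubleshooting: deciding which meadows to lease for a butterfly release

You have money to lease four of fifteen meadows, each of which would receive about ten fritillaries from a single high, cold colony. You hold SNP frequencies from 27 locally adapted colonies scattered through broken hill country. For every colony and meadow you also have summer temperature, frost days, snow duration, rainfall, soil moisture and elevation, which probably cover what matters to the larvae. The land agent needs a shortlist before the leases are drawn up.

Base the shortlist on geometric genomic offset, and estimate its coefficients with a separate latent factor mixed model (LFMM) for each variable. Temperature, frost, snow and elevation move together, and 27 colonies are too few for a joint model to divide their effects reliably. In patchy country, its noisy coefficients can rank sites worse than plain environmental distance does. Separate fits count shared effects repeatedly, but that tends to cost less when the true drivers are included.

1. Standardize the colony variables, and scale the meadows with the same means and standard deviations.
2. Put all SNPs passing quality and frequency filters into Y, without selecting outliers. Choose the number of latent factors, K, from a genetic principal component analysis.
3. For each column k of the environmental matrix X, run `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B` in R's LEA package.
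4. Bind the results into B, with L SNP rows and six columns.
5. For each meadow, take its vector d of differences from the source and calculate dᵀBᵀBd/L. Adding six single-variable offsets would lose the cross terms.
6. Shortlist the four lowest scores.
7. Repeat with each colony left out. Also rank by squared Euclidean distance, and by a joint fit to the environmental principal components covering about 95% of variance, projecting the meadows onto them. Treat meadows that drop off the shortlist as uncertain.

If the variables may be only proxies for the drivers, separate fitting is unproven, so consider the principal component version. Truncation can discard causal information, but keeping every component just reproduces the joint fit.

Do the checks before signing, because the advantage of separate fits rests on simulations that omitted inbreeding depression. Expect weaker predictions if you switch to a source from average conditions, and never quote an offset as a probability of success.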